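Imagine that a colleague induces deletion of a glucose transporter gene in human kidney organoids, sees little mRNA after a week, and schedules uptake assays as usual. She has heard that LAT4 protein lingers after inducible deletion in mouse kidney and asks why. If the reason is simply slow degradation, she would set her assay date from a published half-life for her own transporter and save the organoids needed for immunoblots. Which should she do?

The cause has not been demonstrated. Slow turnover could explain why LAT4 outlasts its mRNA, but that possibility is too little to justify scheduling from a published half-life. She should choose the blots, since low mRNA alone cannot show that her transporter is gone. On the planned day, she should measure transcript and membrane protein in the same samples, calculating protein loss as one minus the β-actin-normalized knockout-to-control ratio. If only the transcript has fallen, she should first try waiting and blotting again. Uptake assays can start once both are down about 90%.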